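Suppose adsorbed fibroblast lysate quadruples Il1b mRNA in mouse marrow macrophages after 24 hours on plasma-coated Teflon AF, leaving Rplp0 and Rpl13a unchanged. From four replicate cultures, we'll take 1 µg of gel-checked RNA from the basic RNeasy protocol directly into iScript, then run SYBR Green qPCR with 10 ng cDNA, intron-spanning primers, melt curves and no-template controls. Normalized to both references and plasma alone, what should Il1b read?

If this ratio came out wrong with clean melt curves and blank no-template wells, I'd suspect genomic DNA, since there is no DNase step. Intron-spanning primers protect Il1b, but Rplp0 and Rpl13a have processed pseudogenes, which lack introns and could give products indistinguishable from the cDNA's. Uneven carryover could then distort the denominator.

How much could that contribute? If DNA were a generous 5% of a 10 ng input, I'd have 0.5 ng, or roughly 170 haploid mouse genomes. Even ten amplifiable pseudogenes per genome would give under 2,000 templates. The same input represents several hundred cells or more, each with hundreds of copies of these abundant transcripts, so I'd roughly expect 100,000 or more cDNA templates. The DNA adds a percent or two, a few hundredths of a cycle, and similar carryover in both conditions largely cancels. To turn fourfold into twofold, it would have to equal the reference cDNA in the lysate samples alone. A no-RT well would show the actual contribution, but I see no reason to expect anything close to that.

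Il1b should read about fourfold over plasma alone, a ΔΔCq near −2, with both references steady.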